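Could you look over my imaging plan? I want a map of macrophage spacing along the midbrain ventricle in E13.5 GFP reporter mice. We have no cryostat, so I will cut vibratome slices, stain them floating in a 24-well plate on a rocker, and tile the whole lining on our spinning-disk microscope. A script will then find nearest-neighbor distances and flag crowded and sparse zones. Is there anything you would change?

Your slices will be rocking in liquid with the ventricle open. Macrophages on that surface have no tissue holding them, and bare slices lose them unevenly. Your script would report the stripped patches as biology, and no single scaling factor could restore the map. Borrowing a cryostat would not help, since mounted cryosections also displace these cells.

1. Embed fixed brains in agarose with the ventricles closed, and slice at about 500 µm.
2. Before any avoidable rinse or transfer, gently drip agarose over each slice. This is the change that counts. Try 2–3% low-melting agarose near 37°C.
3. Add a coverslip until the gel firms, then take it off.
4. Stain the encased slice for CD206 and ZO-1, piloting incubations of one to three days.
5. Tile away from the cut faces, at depths where signal is uniform, and measure spacing among attached cells only.

Support for this method is slim, and your region needs its own check. Image GFP in the same fields before and after staining, and see whether any gaps are new.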